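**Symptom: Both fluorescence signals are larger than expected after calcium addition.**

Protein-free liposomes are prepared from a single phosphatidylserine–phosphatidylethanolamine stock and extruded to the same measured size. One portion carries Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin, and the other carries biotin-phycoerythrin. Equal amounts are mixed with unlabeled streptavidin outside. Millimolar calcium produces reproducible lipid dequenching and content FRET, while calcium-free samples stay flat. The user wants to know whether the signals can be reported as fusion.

**Assessment:** Large amplitudes deserve suspicion when the partners differ, as synaptobrevin and syntaxin-1–SNAP-25 liposomes do, especially with synaptotagmin-1 C2AB. The signals can then depend on which partner carries which probes, and matched reactions in both labeling orientations are needed.

Here, both portions come from one lipid stock, have the same size and contain no membrane protein. Apart from the probes, they are the same liposomes. Exchanging labels would simply recreate the existing experiment, so additional reversed batches are unnecessary.

**Action:** Analyze the data as usual. Subtract the baseline and normalize to detergent, using a sample without external streptavidin for the content maximum. Check that calcium-induced scattering is not distorting the readings. Content FRET that persists with the external competitor supports real mixing of the interiors.

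To interpret the lipid amplitude, determine E = 1 − F/F₀ at several dye densities, where F and F₀ are dilution-corrected donor intensities before and after detergent. Compare the signal with [E(x) − E(x/2)]/E(x), the expectation for one equal-sized round from density x. Report the result as calcium-induced fusion.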